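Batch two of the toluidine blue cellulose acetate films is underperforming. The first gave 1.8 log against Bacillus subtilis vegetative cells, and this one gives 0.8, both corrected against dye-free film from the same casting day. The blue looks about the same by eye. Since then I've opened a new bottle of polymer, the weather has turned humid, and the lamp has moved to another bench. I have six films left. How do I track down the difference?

My first suspect is the lamp move, since roughly halving the irradiance could explain the whole drop. Measure it at the sample position and restore the old distance, allowing for any daylight the old bench received. Do that before using any films.

Next comes humidity, which can make cellulose acetate dry cloudy and porous, changing how the dye is held. Look for haze against a black background, and compare absorbance spectra with a batch one offcut if you have one. A weaker peak near 630 nm suggests less dye, while a stronger short-wavelength shoulder suggests aggregation, and your eye can miss both. The new polymer is third, so compare acetyl content and molecular weight on the labels.

Then test two films at each bench and two in the dark, with dye-free controls and one fresh culture. Cut them into matched pieces if your assay allows, to save some. Use early exponential cells and check for spores by heating an aliquot at 80 °C for ten minutes before plating, because a few spores can cap the apparent kill.

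If the old position restores about 1.8 log, the films are fine. If both stay low and the culture is clean, cast small batches from old and new polymer, each in room air and a dry box. Should the old polymer be gone, try dried new polymer in the dry box first.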